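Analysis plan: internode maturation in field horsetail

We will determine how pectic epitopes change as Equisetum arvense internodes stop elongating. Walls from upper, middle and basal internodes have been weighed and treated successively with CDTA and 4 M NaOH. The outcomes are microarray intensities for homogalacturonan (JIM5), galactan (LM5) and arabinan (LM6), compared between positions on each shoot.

Every pectin antibody will be applied to both extracts. CDTA alone misses most pectin signal in spikemosses, and limited evidence suggests horsetail galactan and arabinan also favor NaOH. JIM5 will be retained for NaOH because it can detect homogalacturonan despite alkaline de-esterification, with LM19 added as a cross-check.

At each position, we will compute NaOH signal / (CDTA signal + NaOH signal), using unsaturated spots matched for starting wall mass. An extract will be omitted only if it contributes negligibly throughout, so that shifts between extracts are not mistaken for pectin loss.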